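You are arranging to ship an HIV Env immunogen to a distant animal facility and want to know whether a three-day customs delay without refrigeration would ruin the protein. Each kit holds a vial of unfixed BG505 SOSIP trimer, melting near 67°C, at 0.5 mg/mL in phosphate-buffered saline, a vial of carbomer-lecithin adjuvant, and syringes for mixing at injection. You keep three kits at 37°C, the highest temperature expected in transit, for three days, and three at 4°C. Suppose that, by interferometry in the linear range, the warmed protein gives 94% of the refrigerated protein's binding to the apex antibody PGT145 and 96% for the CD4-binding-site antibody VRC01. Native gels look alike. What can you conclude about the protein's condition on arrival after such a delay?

Your warmed vials spent the full three days at the highest temperature you expect, so the thermal challenge is at least as severe as the delay you have in mind. At 37°C, the trimer is about thirty degrees below its melting point. Near that point, a few extra degrees could sharply accelerate unfolding, but this far below it I would expect only slow change. The melting temperature cannot exclude gradual aggregation or opening, which is why your measurements matter.

Binding could mislead if the sensors were saturated, since a substantial loss of good protein might then barely move the signal. You measured in the linear range, so that explanation falls away. VRC01 alone could also flatter the sample, because it can recognize Env that is no longer a properly closed trimer. PGT145 depends on the assembled apex, however, and it retained 94%. The similar native gels add evidence against substantial dissociation or aggregation.

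Concentration could work against you in either direction. A very dilute protein can lose much of its mass to the vial wall, while a very concentrated one may aggregate. At 0.5 mg/mL I would expect neither to dominate, and you tested the actual concentration in the actual kit. The missing four to six percent could be assay variation or a small real loss, and neither would amount to ruin.

Carbomer and lecithin might affect an unfixed trimer during prolonged warm contact, but they travel in a separate vial and meet the protein only at injection. They therefore have no bearing on its condition at arrival. Time is a firmer boundary, since aggregation can accelerate after a lag. Three good days would not vouch for three weeks, but three days is what you asked about.

I would conclude that the protein should arrive essentially intact after this delay, retaining about 95% of its binding at the two sites tested, and I would ship it as packaged. A temperature logger in the box will show whether the journey stayed within your tested conditions. Provided it does, I am highly confident in that reading.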